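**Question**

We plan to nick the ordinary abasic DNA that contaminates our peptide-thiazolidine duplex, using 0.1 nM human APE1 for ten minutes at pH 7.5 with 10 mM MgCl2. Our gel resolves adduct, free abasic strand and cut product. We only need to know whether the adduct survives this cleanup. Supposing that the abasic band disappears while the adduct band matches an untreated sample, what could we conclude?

**Best answer**

People will wonder whether the enzyme was dead, but disappearance of the abasic band would show that it worked. The subtler issue is that two substrates are being compared in a buffer designed for one. A candidate far from its preferred conditions can look inert, and this one does: APE1 barely touches the adduct at 10 mM magnesium, although it cuts it slowly at pH 6.8 with 0.1 mM.

That becomes an error only when you carry the verdict to other conditions, for instance by calling the lesion resistant to APE1 in general. Your question concerns exactly the treatment that you will test, so cleavage in another buffer cannot change the answer. You could conclude that this cleanup nicks the contaminant and spares the adduct. Record the buffer, enzyme concentration and time with that statement, and use the procedure as planned.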